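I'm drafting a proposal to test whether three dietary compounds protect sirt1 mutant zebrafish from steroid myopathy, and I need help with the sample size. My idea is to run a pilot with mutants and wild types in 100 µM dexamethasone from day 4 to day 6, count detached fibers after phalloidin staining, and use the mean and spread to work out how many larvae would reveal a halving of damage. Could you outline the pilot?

A quick pilot could wrongly suggest that there is nothing to protect against, or demand an absurd number of fish. Fibers look intact after this exposure even though atrophy genes are induced, and you cannot sensibly plan to halve a count near zero.

Build the pilot around a terminal heat challenge, which gives modest detachment in treated wild types and more in sirt1 mutants. Assign each genotype to steroid or vehicle, and split each group again. One half spends the last hour awake at 39 °C while the other stays at 28.5 °C. Check for similar swimming, fix without delay, and score coded images. Cut the heating time if vehicle wild types show damage.

The assay is usable, but its advantage over direct fixation for separating groups is unproven, so examine both sets of counts across several clutches. Protection here also need not mean greater muscle mass or strength. Base your sample size on halving the steroid-dependent excess in heated mutants, and frame the aim as reducing susceptibility under heat challenge.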